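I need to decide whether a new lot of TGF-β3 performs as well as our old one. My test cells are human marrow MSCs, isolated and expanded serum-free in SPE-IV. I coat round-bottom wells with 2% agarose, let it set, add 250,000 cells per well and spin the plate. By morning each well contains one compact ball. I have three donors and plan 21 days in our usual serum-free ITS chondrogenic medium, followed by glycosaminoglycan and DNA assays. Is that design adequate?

Measurements like yours come from cells that cannot attach to the well, adhere to one another instead, and build matrix as an aggregate. The compact ball you see each time is an ordinary pellet, and the agarose beneath it is simply a nonstick surface.

The medium needs rethinking when serum-free-expanded marrow MSCs are suspended individually inside agarose. They can then lose viability, and carrying 5% SPE-IV through induction helps protect them. Pellets do not need that help, so keep your usual formulation.

Prepare one batch of base medium, divide it, and add the old or new TGF-β3 at the same concentration. Leave a third portion without TGF-β3 to show that the assay responds to it. Run several pellets per donor in each condition, distribute them across the plate and feed them together.

At harvest, calculate glycosaminoglycan per DNA and take the new-to-old ratio for each donor. Choose your acceptable range before seeing the numbers, and section a spare pellet from each condition to confirm cartilage matrix.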